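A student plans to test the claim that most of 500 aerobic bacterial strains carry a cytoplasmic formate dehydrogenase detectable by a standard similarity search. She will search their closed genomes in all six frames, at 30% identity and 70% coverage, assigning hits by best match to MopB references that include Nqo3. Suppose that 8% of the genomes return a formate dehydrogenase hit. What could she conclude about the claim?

Model answer: Genes lost in assembly gaps are no concern, because the genomes are closed.

The method does infer catalysis from general similarity, which barely distinguishes an enzyme from a relative missing one essential residue. Complex I Nqo3/NuoG can thus be labelled formate dehydrogenase despite having its own references, and an actual prevalence estimate requires checking every hit for the metal-ligating cysteine or selenocysteine.

That error could overturn her conclusion only if removing false hits changed the answer. Here, 8% is an upper bound on detected carriers and is already far below half. She can reject the claim without further curation, reporting that only 8% of the strains yield a formate dehydrogenase-like homolog.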